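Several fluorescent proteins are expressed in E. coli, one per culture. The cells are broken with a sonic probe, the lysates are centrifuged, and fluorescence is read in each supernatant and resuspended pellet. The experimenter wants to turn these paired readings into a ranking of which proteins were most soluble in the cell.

Start with where the light comes from. A fluorescent protein can fold, glow and still aggregate, so the total signal is D + A, for dissolved and aggregated protein. Sonication moves some fraction f of A into the supernatant, probably as particles too small to pellet. With complete lysis, the supernatant reads S = D + fA and the pellet reads P = (1 − f)A. Therefore:

S/(S + P) = (D + fA)/(D + A).

As f approaches one, every variant looks fully soluble. The ratio measures solubility only when f is small, so lysis must be gentle.

Suspend matched cell pellets in B-PER, a mild detergent reagent, at 4 mL per wet gram. Rock for 15 minutes at room temperature without sonicating, then spin above 20,000 × g for 10 minutes. Resuspend each pellet to its supernatant's volume in B-PER, and rank by background-subtracted S/(S + P). Unbroken cells inflate P, so confirm that an mEGFP control extracts well.

The size of f is unknown, and this advice rests on bench experience that varies between labs. Check it by lysing split cultures both ways.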